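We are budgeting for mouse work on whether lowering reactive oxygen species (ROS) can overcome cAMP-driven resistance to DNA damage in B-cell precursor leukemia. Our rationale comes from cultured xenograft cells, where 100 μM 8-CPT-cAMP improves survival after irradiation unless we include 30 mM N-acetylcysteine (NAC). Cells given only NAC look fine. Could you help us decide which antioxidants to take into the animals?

Hold the mouse work until you have tested NAC plus 8-CPT-cAMP without radiation, alongside vehicle and each alone. At your doses, expect the pair itself to kill most cells, apparently independently of ROS removal. Your rationale may rest entirely on that toxicity, which NAC alone cannot reveal and subtraction cannot correct. Redo the culture experiment with 100 μM ascorbate, added an hour before the agonist. Shortlist antioxidants only if that combination is harmless without radiation, both ROS and protection decline, and a second compatible scavenger agrees.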